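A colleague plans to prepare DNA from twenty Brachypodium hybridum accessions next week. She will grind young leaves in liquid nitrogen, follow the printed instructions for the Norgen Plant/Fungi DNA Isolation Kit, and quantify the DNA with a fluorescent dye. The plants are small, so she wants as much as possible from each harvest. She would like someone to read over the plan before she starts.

The step worth a second look in a Norgen leaf extraction is the 65°C incubation, because for certain crops it reduces yield. Young squash leaves give roughly triple the DNA when lysed at room temperature, and young melon, watermelon and tomato leaves give roughly half as much again. If she were growing any of those, I would ask her to incubate at about 25°C for 10 minutes.

Her plants are Brachypodium hybridum, though, and this grass responds in the opposite direction. With the same kit, heating gives about a third more DNA than room temperature does. Borrowing the squash procedure would waste some of her scarce material, and she has no need to spend leaves comparing temperatures when the standard one is already the better choice for her species.

The remainder of the plan suits her purpose. Grinding frozen tissue breaks it up well, and a fluorescent dye gives an appropriate measure of DNA yield. I would approve the plan unchanged, including the 10 minutes of lysis at 65°C.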